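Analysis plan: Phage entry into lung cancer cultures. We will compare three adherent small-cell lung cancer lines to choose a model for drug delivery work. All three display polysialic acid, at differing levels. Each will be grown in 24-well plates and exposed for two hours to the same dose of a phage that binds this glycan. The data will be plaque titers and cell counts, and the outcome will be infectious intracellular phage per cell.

The ranking depends chiefly on removing surface phage, since a line that merely binds more could appear to internalize more. Acid can strip incompletely while damaging cells, and proteases leave some phage infectious. We will therefore displace it with excess soluble receptor and measure what remains outside.

1. Wells will be washed twice with culture medium.
2. They will receive three successive five-minute incubations in fresh medium with 1 mg/mL polysialic acid (colominic acid sodium salt), at 37 °C in 5% CO₂.
3. After five PBS washes, imaging wells will be fixed in 4% paraformaldehyde.
4. The remaining cells will be briefly trypsinized, transferred to tubes, spun at 400 × g for four minutes and washed twice in PBS.
5. Pellets will be resuspended in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, and held for one hour at room temperature, with ten seconds of vortexing before and after.
6. For every line in every run, matched cells will undergo identical processing without lysis.
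7. Both will be titered. The outcome is (lysed PFU − unlysed PFU) divided by cell number.

We will accept a value only when the unlysed titer is a small fraction of the lysed one. Failing that, we will repeat with more competitor or additional incubations.

The method rests on a single phage in a neuroblastoma line, and the case against acid is qualitative, so each lung line will be validated. Cells loaded at 4 °C, where binding occurs without entry, must strip to background. Fluorescent phage must vanish from the surface while persisting in vesicles, and morphology must be preserved. Free phage must also survive an hour in lysis buffer.

Our report will note that entry may continue during the fifteen warm minutes of competition, and that inactivation within cells makes plaque counts underestimate cumulative uptake.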